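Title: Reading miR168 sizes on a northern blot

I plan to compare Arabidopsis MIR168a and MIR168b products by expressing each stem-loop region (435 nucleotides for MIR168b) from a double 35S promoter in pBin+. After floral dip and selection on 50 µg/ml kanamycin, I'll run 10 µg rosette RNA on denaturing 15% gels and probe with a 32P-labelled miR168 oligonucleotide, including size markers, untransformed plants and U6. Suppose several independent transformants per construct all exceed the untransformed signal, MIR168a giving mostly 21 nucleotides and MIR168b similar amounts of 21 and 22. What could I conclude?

The RNA begins as a 35S-driven transcript with artificial ends, so the first question is whether the construct could create the 22-nucleotide product. DCL1 positions its cuts using the local stem-loop structure, and a 435-nucleotide MIR168b fragment accommodates the hairpin with flanking sequence. Both constructs share the promoter and vector, yet give different patterns, and independent transformants exclude an insertion-site peculiarity. An artifact would have to affect MIR168b selectively and supply about half its signal. Transgene silencing could generate 22-nucleotide RNAs through DCL2, but it would have to do so consistently for only one construct, and would often add 24-nucleotide species. This is unlikely.

After cutting, the RNA is methylated, loaded into Argonaute or degraded, and may be trimmed or tailed. The blot therefore measures what accumulates, which can differ from the proportions first cut. That limits the mechanistic claim without removing the difference between precursors.

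At detection, the two loci share the same canonical mature sequence, and one extra nucleotide should barely affect extraction, transfer or hybridization. Endogenous miR168 contributes to each lane, but the untransformed plants show how much, and the increase above them is attributable to the transgene.

The supported conclusion is that both stem-loops produce miR168, with MIR168a yielding mainly the 21-nucleotide form and MIR168b yielding a substantially larger share of the 22-nucleotide form. Precursor-dependent processing is the likeliest explanation. Small RNA sequencing would locate the extra nucleotide and test whether it is templated, while each locus's contribution at native expression would require mutants.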